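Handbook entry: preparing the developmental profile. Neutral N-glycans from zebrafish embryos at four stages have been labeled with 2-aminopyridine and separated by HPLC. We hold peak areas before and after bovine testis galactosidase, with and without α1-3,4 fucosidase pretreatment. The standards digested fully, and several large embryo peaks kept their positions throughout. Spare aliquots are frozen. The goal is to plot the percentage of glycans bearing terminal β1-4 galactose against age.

1. Keep stationary peaks out of the negative total for now. Zebrafish antennae can end in galactose linked β1-4 to another galactose. This cap resists the bovine enzyme and shields the fucose from fucosidase, so increased capping could look like declining galactose. Ordinary standards only test galactose attached to GlcNAc.
2. Obtain compositions by LC-MS. Flag hexoses beyond three core mannoses and one galactose per antenna, remembering that extra mannose can also explain them.
3. Fragment flagged peaks. An antenna fragment with two hexoses, one HexNAc and one fucose supports a cap, although it leaves the linkage open.
4. Establish linkage with a β1-4-specific galactosidase proven on a known capped glycan. Follow with fucosidase and galactosidase again, checking for losses of 162, 146 and 162 Da per antenna. Otherwise, use authentic standards or methylation analysis and NMR.
5. Confirm linkage for shifted peaks too, because the bovine enzyme also removes β1-3 galactose.
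6. Plot confirmed area divided by total area as a lower bound, and add unresolved area for the upper bound. Claim a trend only if it survives that uncertainty.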